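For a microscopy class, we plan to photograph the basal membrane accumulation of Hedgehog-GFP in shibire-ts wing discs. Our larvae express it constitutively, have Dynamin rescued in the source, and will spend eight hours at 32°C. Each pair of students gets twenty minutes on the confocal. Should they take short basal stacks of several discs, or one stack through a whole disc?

Choosing a depth in advance means trusting a pattern obtained elsewhere. That can fail when samples enter a block with different histories, possibly because stored protein or total dose influences where material collects. Hedgehog induced only as the block begins, for instance, forms apically biased puncta, and someone expecting the constitutive basal pattern would miss much of it.

That mistake needs a mismatch in expression history, and you have none. Your discs will carry an established gradient into an eight-hour block, which is exactly the condition that produces basal accumulation.

Take the short basal stacks. Have students find the basal surface near the source, bracket it with a few sections, and use the remaining time on more discs.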